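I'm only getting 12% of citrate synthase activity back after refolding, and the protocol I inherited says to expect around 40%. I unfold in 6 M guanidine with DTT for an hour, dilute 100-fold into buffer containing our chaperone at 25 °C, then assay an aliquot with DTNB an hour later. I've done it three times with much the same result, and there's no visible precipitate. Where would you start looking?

I'd start by refolding with and without your chaperone, side by side. My first suspicion is that it binds citrate synthase and hasn't let go after an hour. Try zero, one, two and five chaperone equivalents, sampling at 15, 30, 60, 120 and 240 minutes. Include native enzyme at the same concentration, with the same residual guanidine and DTT, as your 100%.

If the chaperone lowers or delays recovery, release is the problem. An ATP-dependent one needs its partners, such as GroES or DnaJ and GrpE, plus about 2 mM fresh ATP, 10 mM magnesium chloride and 10 to 50 mM KCl. For a holdase, use less or wait longer. If the assay traces show a lag that lengthens with holdase dose, subunits may still be assembling in the cuvette, so record past the lag and fit the steepest linear segment. Try adding 1 mM fresh oxaloacetate to the refolding mix too, since it stabilises the folded enzyme, and check whether the original 40% relied on it.

If recovery plateaus low with and without chaperone, suspect aggregation, which is usually invisible at these concentrations. Aim for about 0.1 to 0.15 µM final monomer, and add the unfolded enzyme directly into rapidly stirring buffer, because slow mixing lets it aggregate within seconds. Use low-binding tubes to limit adsorption. Better percentage recovery at lower enzyme concentration, or rising scatter at 500 nm in a fluorimeter, would support aggregation. If activity is still climbing at an hour, you're simply sampling too early.

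Check the assay the same day, because DTT reacts with DTNB. With 20 mM DTT during unfolding, your refolding mix contains 0.2 mM, so a large aliquot raises the background and can use up much of the reagent. Instant yellow before adding substrates is the giveaway. Use about 20 µL per mL of assay at pH 8, with 0.1 to 0.2 mM DTNB and 0.15 mM acetyl-CoA, and let the baseline settle before starting with oxaloacetate.

If those checks pass and the chaperone makes no difference at any dose, try a fresh prep. If the native control's specific activity is also low, replace the acetyl-CoA and oxaloacetate first, then the enzyme.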